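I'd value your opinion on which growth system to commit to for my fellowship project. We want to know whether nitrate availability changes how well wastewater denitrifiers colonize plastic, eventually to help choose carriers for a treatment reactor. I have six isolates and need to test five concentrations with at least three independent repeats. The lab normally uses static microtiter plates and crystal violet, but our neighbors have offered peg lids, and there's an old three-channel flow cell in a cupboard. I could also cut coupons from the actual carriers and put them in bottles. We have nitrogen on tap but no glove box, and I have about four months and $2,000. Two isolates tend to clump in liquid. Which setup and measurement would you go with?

I'd use carrier coupons in sealed bottles, since colonization depends on the plastic and bottles let you control oxygen without a glove box.

- Use butyl-stoppered serum bottles flushed with nitrogen, with identical upright coupons, excess carbon and gentle shaking.
- Try 0, 0.5, 2, 5 and 10 mM nitrate. Three independent runs of 30 bottles, plus sterile blanks, should fit your budget if you borrow a crimper.
- Rinse, extract in 0.1 M NaOH and measure BCA protein per area, which avoids dispersing clumps for colony counts.
- Measure suspended protein, nitrate and nitrite too, to separate attachment from growth and catch depletion.

Pilot two isolates, including a clumper, at 24, 48 and 96 hours. Pegs are the fallback if bottle handling proves too slow. Save the flow cell for your best isolates.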